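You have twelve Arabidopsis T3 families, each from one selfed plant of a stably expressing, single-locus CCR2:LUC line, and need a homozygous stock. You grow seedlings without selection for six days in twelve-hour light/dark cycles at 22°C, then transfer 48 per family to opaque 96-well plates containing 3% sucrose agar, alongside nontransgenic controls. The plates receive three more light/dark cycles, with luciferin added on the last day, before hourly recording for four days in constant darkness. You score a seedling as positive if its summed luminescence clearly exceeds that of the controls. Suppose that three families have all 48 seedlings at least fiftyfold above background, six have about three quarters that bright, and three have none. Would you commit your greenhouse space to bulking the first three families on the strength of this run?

A selfed plant with one copy of the insert gives three quarters transgenic offspring, so the chance that all 48 of its seedlings would glow is 0.75 raised to the 48th power, about one in a million. Even across twelve families, luck is a negligible explanation. The split of three uniform, six segregating and three dark families also fits a single locus, although so exact a match is partly chance.

That calculation assumes the 48 are a fair sample. Could noncarriers have been removed before I scored them? On antibiotic or herbicide they would have been, and a segregating family would then look uniform. Here the seedlings grow without selection and are transferred before luciferin is added, so I cannot be favoring bright ones. The six mixed families confirm that noncarriers germinate, survive transfer and turn up at about the expected frequency.

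Light from a neighboring well could make a noncarrier look positive, but the plates are opaque, and fiftyfold above background is far beyond what I would expect from stray light. The dark seedlings in the mixed families show that negatives remain recognizable. CCR2 expression oscillates, and sucrose and darkness can affect its rhythm, but summing four days prevents me from scoring a seedling only at its trough. None of those conditions can make a plant without luciferase shine.

Silencing would turn carriers dark, which might make me discard a good family but could not make a segregating one uniformly bright. It remains possible in later generations, as with any transgene, though stable expression in this line and 144 bright seedlings give me no particular reason to expect it. A second insertion could disguise segregation, but the line is already known to have a single locus.

Another generation of progeny testing or a copy-number assay would cost time to answer a question this run has already settled. I am very confident that the three families are homozygous, and I would give them the greenhouse space now.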